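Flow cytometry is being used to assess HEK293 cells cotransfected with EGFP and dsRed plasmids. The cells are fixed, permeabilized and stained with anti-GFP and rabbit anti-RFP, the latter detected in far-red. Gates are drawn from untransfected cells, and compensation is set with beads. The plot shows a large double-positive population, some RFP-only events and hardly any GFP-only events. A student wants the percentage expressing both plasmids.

**1. Does the double-positive quadrant give the answer?**

It may not. Some rabbit anti-RFP antibodies also detect EGFP, moving EGFP-only cells into that quadrant. Beads and untransfected cells lack EGFP and cannot reveal this.

**2. Do the RFP-only events prove specificity?**

No. Cells expressing just dsRed land there either way.

**3. What should the student run?**

She should run EGFP-only cells with the complete stain, since the evidence involves just one antibody and hers may be fine. If they shift into the double-positive quadrant only when anti-RFP is present, she should replace it and retest.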